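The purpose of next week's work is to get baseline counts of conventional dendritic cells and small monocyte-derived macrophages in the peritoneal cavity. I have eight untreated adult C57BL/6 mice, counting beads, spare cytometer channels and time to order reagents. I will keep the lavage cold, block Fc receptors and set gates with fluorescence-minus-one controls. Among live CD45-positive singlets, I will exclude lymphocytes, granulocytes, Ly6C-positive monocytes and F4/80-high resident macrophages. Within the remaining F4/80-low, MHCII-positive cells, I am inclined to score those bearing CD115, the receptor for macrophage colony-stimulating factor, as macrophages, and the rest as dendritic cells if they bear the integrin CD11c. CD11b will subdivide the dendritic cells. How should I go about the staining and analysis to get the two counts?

Both counts hinge on whether CD115 cleanly divides the F4/80-low, MHCII-positive cells. It is a good marker of the monocyte lineage in blood, and it separates macrophages from most lymphoid-organ dendritic cells reasonably well. In the peritoneal cavity, however, some CD11b-positive conventional dendritic cells, the cDC2 subset, also express CD115. They share MHCII, CD11b and low F4/80 with small macrophages, some of which express CD11c themselves.

Scoring CD115 first would send those dendritic cells into the macrophage count, making one number too high and the other too low. For illustration, if the gate held 60 macrophages and 40 dendritic cells, and half the latter bore CD115, I would report 80 and 20. The loss would fall mainly on the CD11b-positive subset, distorting that subdivision too. Fluorescence-minus-one controls cannot catch this because the staining is real.

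Could the opposite error arise through loss of CD115? The receptor disappears from the surface during warm handling, but cold lavage without enzymatic digestion largely prevents that. Abundant peritoneal B cells carry MHCII, and many carry CD11b, but lymphocyte exclusion removes them. Rarity is also manageable, since even one percent of two million cells is twenty thousand, and acquiring a thousand gives about three percent counting error.

I am fairly confident that the proposed rule risks a meaningful misclassification, though I cannot predict its size in these mice. I would keep the upstream gates and use the spare channels for CD26, CD64 and CD88, calling CD11c-positive, CD26-high cells with little CD64 or CD88 dendritic cells regardless of CD115. Macrophages would be the remaining CD115-positive, CD26-low cells, without demanding bright CD64. Because surface markers overlap here, I would check that boundary in a pilot aliquot by intracellular staining for the dendritic cell transcription factor Zbtb46. Then I would subdivide by CD11b and convert both populations to cells per cavity using the beads.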